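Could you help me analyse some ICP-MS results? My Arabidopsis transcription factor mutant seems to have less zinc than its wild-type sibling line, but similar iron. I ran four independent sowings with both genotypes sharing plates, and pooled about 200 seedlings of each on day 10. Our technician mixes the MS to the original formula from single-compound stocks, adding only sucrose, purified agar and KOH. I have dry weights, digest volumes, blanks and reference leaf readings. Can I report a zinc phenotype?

Seedling metal readings reflect what the medium makes available, what the plant takes up and how long it has grown. When the medium comes from a commercial premix, it may include citrate, which standard MS lacks. That chelator can bring iron down and affect zinc differently in different genotypes, even on a shared plate. Your technician builds the medium from single compounds, and none of the additions supplies citrate. You already have a defined baseline, so the ordinary analysis is appropriate.

1. Check the analytical run. Blanks should be low relative to the samples, and the reference leaf values should fall within your facility's acceptance limits for both metals.

2. Convert each reading to a tissue concentration. Subtract the blank from the digest concentration in µg per litre, multiply by the digest volume in litres and any dilution factor, and divide by dry weight in grams.

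3. Treat each sowing as one paired replicate. You have four pairs, however many seedlings went into a tube or however often the instrument read it.

4. Divide the mutant value by the sibling value within each sowing, separately for zinc and iron. Plot the four ratios to see whether the sowings agree.

5. Take natural logs of the ratios and calculate their mean and standard error. With four pairs, the 95% interval is the mean plus or minus 3.18 standard errors. Exponentiate the mean and both limits.

6. Present both metals with their intervals, the dry weights, the medium recipe and the harvest age.

If the zinc interval lies wholly below one, report that the mutant has a lower zinc concentration in ten-day-old seedlings on standard MS. For iron, use the interval to show how large a difference remains plausible. You can write this up from the samples you already have.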